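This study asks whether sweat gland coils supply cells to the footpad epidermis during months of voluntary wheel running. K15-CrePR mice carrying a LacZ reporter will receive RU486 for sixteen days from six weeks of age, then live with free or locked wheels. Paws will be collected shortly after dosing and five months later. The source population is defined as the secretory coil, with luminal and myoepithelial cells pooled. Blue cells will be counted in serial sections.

Adult dosing will go ahead. Induction age matters when descendants must be attributed specifically to luminal cells, because K15-CrePR appears luminal-selective at postnatal days 5–9 but marks both layers in adults. Here both layers belong to the source population, so marking both serves the question. We will score coil, duct and epidermis separately against the first harvest and vehicle controls, and attribute any contribution to the coil as a whole. Reported labeling patterns are mixed, so the first harvest will also verify that label starts out confined to the coil.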